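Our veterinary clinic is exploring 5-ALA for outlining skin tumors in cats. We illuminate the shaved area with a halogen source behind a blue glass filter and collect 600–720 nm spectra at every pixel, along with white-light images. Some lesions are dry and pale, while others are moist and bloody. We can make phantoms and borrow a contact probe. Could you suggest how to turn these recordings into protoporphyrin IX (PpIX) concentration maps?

The halogen bulb behind blue glass is the detail that matters. It produces abundant red light, and whatever escapes the filter bounces off the skin into your camera. This leakage climbs with wavelength and remains after dark and response corrections. It can outweigh the declining autofluorescence, so neighboring pixels may tilt in opposite directions. The customary falling baseline would leave it in the residuals and probably understate weak PpIX.

1. Model each spectrum as F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, with Pₖ representing photoproducts. Only a and cₖ must be nonnegative. Above all, allow positive and negative b₁.

2. Examine what remains after fitting healthy skin, wet highlights and phantoms without PpIX. Introduce a curved term or recorded leakage spectrum only for a repeatable misfit.

3. Multiply the residual variance by (AᵀA)⁻¹, where A holds the model's component spectra as columns. From this covariance, find the 99.99% confidence half-width h for a. Draw the map with opacity max(0, 1 − h/a), leaving a = 0 transparent. Bloody lesions have much poorer detection limits than pale ones, so each pixel needs its own test.

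4. Divide fluorescence by Rx·Rm^p, using calibrated white-light reflectance at 465–485 nm for Rx and 625–645 nm for Rm. Derive p, limits on the correction factor, and the concentration scale from phantoms covering the absorption and scattering of cat skin. Treat the correction as unreliable below about 1% blood, which may include your palest lesions.

5. Measure a dilution series with matched blanks, count a level as detected only above a contrast-to-noise ratio of three, and compare with the probe.

The approach rests on limited surgical experience, so these checks matter for cats. Finding PpIX also does not establish that histology will show tumor.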